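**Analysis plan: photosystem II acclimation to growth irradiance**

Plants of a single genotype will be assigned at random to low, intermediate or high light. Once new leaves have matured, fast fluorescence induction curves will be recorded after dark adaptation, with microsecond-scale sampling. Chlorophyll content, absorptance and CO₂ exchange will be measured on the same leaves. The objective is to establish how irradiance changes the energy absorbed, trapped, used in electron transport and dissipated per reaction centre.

Taking standard JIP-test output at face value could show all four fluxes falling in one treatment when they are really unchanged or higher. The test presumes isolated photosystems, whereas connected ones pass excitation from closed to open centres and give a shallower initial rise. The resulting underestimate grows with connectivity, which itself responds to irradiance. We will therefore estimate it curve by curve.

**Readings.** F50, F100 and F300 will denote the signals at 50, 100 and 300 µs, FJ the signal at 2 ms, and Fm the maximum. We will confirm that the instrument is reliable at 50–100 µs and use F50 as the origin throughout.

**Conventional fluxes.** We will define φ = 1 − F50/Fm, VJ = (FJ − F50)/(Fm − F50) and M0 = 4(F300 − F50)/(Fm − F50). Trapping is then TR/RC = M0/VJ, absorption is ABS/RC = (TR/RC)/φ, electron transport is ET/RC = (TR/RC)(1 − VJ), and dissipation is DI/RC = ABS/RC − TR/RC.

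**Curvature.** The measured early rise, W = (F100 − F50)/(FJ − F50), will be set against the prediction for isolated units, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). This yields the curvature constant C = (WE − W)/[VJ × W × (1 − WE)] and connectivity p = C/(C + VJ). Negative or outlying values will prompt examination of the recording.

**Adjustment.** Before any averaging, the four fluxes from each curve will be multiplied by that curve's 1 + C. A pooled factor would leave the bias between treatments intact.

**Comparison.** The same statistical model will be fitted to p, the adjusted fluxes and the conventional fluxes, and all will be tabulated. Similar C across treatments will mean that adjustment mostly changes the scale. Any effect that is lost or inverted will be reported as conditional on the connectivity model.

**Interpretation.** Adjusted fluxes will be presented as model estimates, since validation is sparse and curvature may have other causes. We will assess which set better matches chlorophyll content and carbon gain per absorbed photon.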